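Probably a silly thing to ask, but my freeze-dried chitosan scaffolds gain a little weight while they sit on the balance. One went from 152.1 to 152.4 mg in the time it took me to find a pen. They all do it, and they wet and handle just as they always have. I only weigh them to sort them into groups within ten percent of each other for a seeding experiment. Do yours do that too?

That's completely normal for freeze-dried chitosan. It attracts water and has a large exposed surface, so it starts taking up moisture as soon as it meets room air.

Your 0.3 mg gain is about 0.2%, far too small to matter when sorting within ten percent. Take out a few at a time, keep the rest in a closed container, and record each reading after about the same interval, say ten seconds, without waiting for the last digit to settle. Just avoid comparing freshly dried scaffolds with ones left out overnight, as the gain can reach several percent over hours.

Otherwise, carry on with your seeding as planned.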